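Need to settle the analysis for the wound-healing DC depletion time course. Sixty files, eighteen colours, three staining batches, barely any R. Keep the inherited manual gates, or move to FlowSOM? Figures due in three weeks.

Keep the manual gates for these figures. With three weeks, little R and three batches, FlowSOM could cost you most of your time separating batch effects from biology, and a depletion time course mainly needs counts of populations you can already name.

I'd spend the first week on steps 1 to 3 and the second on the rest, leaving the third for figures.

1. Check each batch's compensation and inspect time plots, excluding unstable stretches.
2. Audit the inherited gates on control and depleted samples from early and late wounds. Exclude neutrophils and separate CD64+ monocytes and macrophages before calling CD11c+ MHCII+ cells DCs, because recruited cells can hide depletion.
3. Apply one template to all sixty files. Adjust by batch using FMOs or reference samples, ideally blind to treatment, then lock it.
4. Export cells per wound or per milligram if you have counts, alongside percentages of live CD45+ cells. Neutrophil influx can lower DC percentages without any DC loss. Avoid reporting marker intensities from gates with only a few dozen events.
5. Plot individual mice and, for separate mice at each time point, use a two-way ANOVA for treatment and time, adding batch to the model where the design allows.

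Before starting, tabulate batch against treatment and day. If each batch was a different time point, compare depleted with control within each day and be cautious about intensity changes over time. Neither method can untangle that confounding.

FlowSOM becomes the better choice if your question is which unexpected populations replace the DCs, or if many cells fall outside your gates. In that case, give the FlowJo plugin two days once the main figures are drafted. Start within one batch, using equal numbers of live CD45+ cells per file, a 10 by 10 grid and about 20 metaclusters, then confirm anything interesting with a manual gate across all batches.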